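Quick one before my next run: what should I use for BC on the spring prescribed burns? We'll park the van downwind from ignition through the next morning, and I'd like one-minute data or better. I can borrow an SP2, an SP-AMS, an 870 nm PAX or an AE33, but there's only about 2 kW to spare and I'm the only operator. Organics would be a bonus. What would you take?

I'd take the 870 nm PAX. It gives one-second absorption with little brown carbon interference, has no filter to overload, draws little power and can run overnight with little attention.

1. Sample through a PM2.5 cyclone, a dryer and short conductive tubing, well away from generator exhaust.
2. Check the calibration beforehand, log at one second and average to one minute. Zero every 10 to 15 minutes.
3. Convert absorption to BC with the default 4.74 m²/g, and report that assumption, since coatings can bias the mass high.
4. Bring a UPS and roughly 10:1 dilution for dense smoke, which can pool near the ground overnight. Add CO and CO2 if possible to get emission factors.

The PAX's scattering channel also gives a rough proxy for smoke mass, which will be mostly organic. The SP-AMS is the only one that measures organics, but it would take much of your power and attention, so save it for a trip with a second operator. If you take it then, calculate BC from C₁⁺ to C₄⁺ only and check against filter EC/OC, since larger carbon clusters can greatly inflate BC in smoldering smoke, probably through laser charring of organics.

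The AE33 is my fallback, and it fits your power budget as a second instrument if you'd like a brown carbon indicator, though thick smoke causes frequent tape advances and gaps. Choose the SP2 only if you need BC size or coating information and can dilute heavily. Its laser can also char organics.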